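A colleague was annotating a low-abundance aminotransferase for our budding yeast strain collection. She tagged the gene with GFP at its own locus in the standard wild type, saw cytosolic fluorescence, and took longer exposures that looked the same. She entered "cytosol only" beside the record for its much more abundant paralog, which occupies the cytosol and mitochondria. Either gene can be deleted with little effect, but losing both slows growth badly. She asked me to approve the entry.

Image the same native-promoter fusion in a verified deletion of the paralog, beside wild type and with matched settings. An abundant, redundant paralog can leave a scarce protein undetectable in one compartment, even at long exposures, so "only" is premature. Add a strong-promoter fusion in wild type as a second test. Overlap with a mitochondrial marker in both tests supports targeting, whereas overexpression alone could cause mistargeting. The evidence for this effect comes from one plant paralog pair, so let these strains decide, and record the conditions that reveal each location.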